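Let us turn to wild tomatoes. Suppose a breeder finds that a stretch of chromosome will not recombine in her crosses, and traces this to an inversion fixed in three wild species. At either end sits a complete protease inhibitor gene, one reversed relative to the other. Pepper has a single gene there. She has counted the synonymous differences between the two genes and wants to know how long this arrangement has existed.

Most of us would first divide the corrected divergence by twice the neutral rate. But that dates the copies. If they already sat in tandem, an inversion breaking between them would carry one away and flip it, mimicking duplication by staggered breaks. That happens too often to wave away by parsimony, and pepper may simply have branched off before the duplication. So mark the carriers on a dated tree, and place the inversion between their common ancestor and their split from the nearest noncarriers. Barring later gene conversion, the copies give a rough maximum, unless shared spacer DNA and truncated genes point to a single event.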